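Four amino acids can decide whether a plant appears to recognise a rust fungus protein. Remove the protein's whole predicted secretion signal and the immune response can vanish, yet cut slightly less and it is strong. The longer cut possibly takes something needed for stability or recognition.

Cell biologists have a related difficulty with ATG2A, which links membranes and passes lipids between them. Mutants built to stop the passing can also link poorly, so their failures cannot be pinned on lipid traffic alone. Both alterations reach beyond their advertised purpose.

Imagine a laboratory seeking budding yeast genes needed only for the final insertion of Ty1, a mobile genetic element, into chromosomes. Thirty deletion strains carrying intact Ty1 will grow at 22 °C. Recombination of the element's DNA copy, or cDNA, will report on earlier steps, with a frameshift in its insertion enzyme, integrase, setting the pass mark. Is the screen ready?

The frameshift is another overreaching edit, eliminating a protein to stop one reaction. In the fission yeast element Tf1, integrase raises recombination even without catalysis. An inactive version gives about 67% of normal, so strains matching the frameshift's 45% are a third short. Ty1 needs integrase even to produce cDNA, and the frameshift also removes the copying enzyme encoded downstream, so its pass mark is likely to be more lenient still, admitting strains with serious early faults.

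The laboratory should first validate controls for Ty1 itself. It needs several active-site substitutions that abolish insertion while preserving integrase and cDNA levels. These should be assayed beside the frameshift, and the deletions judged against a mark just below the substitutions' average.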